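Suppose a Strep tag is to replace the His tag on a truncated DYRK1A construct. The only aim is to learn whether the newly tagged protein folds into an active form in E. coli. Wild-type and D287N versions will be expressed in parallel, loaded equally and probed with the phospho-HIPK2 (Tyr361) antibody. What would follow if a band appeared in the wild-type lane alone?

DYRK1A can phosphorylate its own tyrosines only if it has folded into an active form. The design follows from that fact.

Write the wild-type signal as W = B + T + O, where B is background, T comes from phospho-Tyr321 and O is any contribution from other autophosphorylated tyrosines. D287N cannot autophosphorylate, so at equal loading its signal is D = B. Hence W − D = T + O.

Two lanes give the sum without separating its terms. That becomes a problem when someone wants to name Tyr321, because this antibody still detects truncated rat DYRK1A-Y321F made in bacteria, for which T must be zero. A claim about the residue would call for that tyrosine-to-phenylalanine mutant on the same blot.

Here the question is only whether the tagged protein reached an active form. Both T and O require that it did, so a positive sum answers the question however it is divided. Run the two lanes as planned, report a band confined to wild type as tyrosine autophosphorylation, and accept it as evidence that the new construct folded.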